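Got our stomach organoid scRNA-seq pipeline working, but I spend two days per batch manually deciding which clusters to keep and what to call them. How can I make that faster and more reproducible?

Build a labelled reference from the batches you've already curated, transfer its labels to each new batch, and review only the exceptions. After a few days of setup, that could bring each batch down to an hour or two.

1. Fix your vocabulary. Start with pit (MUC5AC, TFF1, GKN1), neck (MUC6, TFF2), chief (PGC, LIPF), endocrine (CHGA) and parietal (ATP4A, ATP4B), although the last is often absent from organoids. Record proliferation and stress separately from identity so they don't keep generating new names.
2. Script the filtering. Per sample, start with cutoffs of three median absolute deviations for low log counts, low log genes and high mitochondrial percentage, then run scDblFinder. Try dbr.sd = 1 to relax its loading-based doublet rate, which ignores epithelial neighbours that stay attached. Check once that this filtering spares secretory cells, which can be healthy despite low complexity.
3. Build the reference from your best two or three batches, covering all culture conditions. Use Seurat label transfer or SingleR in R, or a custom CellTypist model in Python.
4. Accept a cluster automatically when about 80% of its cells share a confident label and the markers agree. Flag the rest, and drop a cluster only when it has both poor quality metrics and no coherent identity, or meets all the doublet criteria below.
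5. Generate one report per batch showing a marker dot plot, quality metrics, sample composition and prediction confidence. Save manual overrides by cell barcode, with reasons, because cluster numbers change between runs.
6. Test on a curated batch left out of the reference, checking agreement for each cell type. Then freeze the reference, thresholds, package versions and seeds.

If your old labels are inconsistent, integrate those batches and annotate them together once. Marker scoring with UCell is a simpler alternative when you have too little data for a reference. Public stomach atlases make useful cross-checks, but can force immature organoid cells into adult categories.

Allow "intermediate" and "unassigned" as labels. Organoids differentiate along a continuum, and trying to draw sharp boundaries through it can consume hours. First, though, have the script mark mixed clusters as putative doublets if they have higher counts than both parent types, no markers of their own, concentrated doublet calls and a closer match to the parents' average than to either alone. Keep cycling clusters, and check important cases by staining, since real intermediates can look similar.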